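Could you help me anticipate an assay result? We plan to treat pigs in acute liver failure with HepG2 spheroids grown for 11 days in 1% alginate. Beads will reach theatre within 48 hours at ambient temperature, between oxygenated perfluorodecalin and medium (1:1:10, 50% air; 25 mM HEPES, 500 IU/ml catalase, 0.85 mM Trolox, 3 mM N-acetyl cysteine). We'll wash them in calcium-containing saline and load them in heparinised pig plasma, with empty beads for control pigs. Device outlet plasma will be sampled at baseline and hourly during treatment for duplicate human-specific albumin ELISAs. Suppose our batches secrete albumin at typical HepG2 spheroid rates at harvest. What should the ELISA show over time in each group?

Human albumin should start at background in both groups. In treated pigs it should become detectable within the first hour or two and climb through treatment, while empty-bead controls stay at background.

Albumin has a half-life of days, so it accumulates as plasma recirculates. The level depends on your dose. As a rough estimate, 10^10 cells secreting 5 µg per million cells daily would add 2 mg per hour, or about 1 µg/ml each hour in two litres of plasma. Fluid infusion and leakage into tissues may soften that slope.

Could two days in transit kill enough cells to flatten the curve? That is unlikely under your conditions. Ambient temperature lowers oxygen demand, perfluorodecalin and the air space supply oxygen, the tenfold excess of medium provides nutrients, HEPES holds the pH, and the antioxidants limit oxidative damage. Even losing half the cells would only halve the slope, leaving concentrations far above an ELISA's usual ng/ml detection limit. Expect the groups to separate early and diverge steadily.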